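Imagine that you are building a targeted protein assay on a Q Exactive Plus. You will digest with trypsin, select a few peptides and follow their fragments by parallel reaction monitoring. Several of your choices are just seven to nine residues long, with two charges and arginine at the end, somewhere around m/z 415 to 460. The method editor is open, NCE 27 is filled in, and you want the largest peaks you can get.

Now, most of you would convert that normalized energy to a direct one, get about 21, and try a little above and below. You would miss the best setting. These peptides usually give you the most signal down at 10 to 12.

So choose direct collision energy and go to the bottom, which is 10. Inject your standard and add up the strong fragments. Then try 12, then 14, and stop when you are obviously losing signal. Keep the winner for each peptide, and make sure its fragments are clean in a real sample. Quite often the winner is 10, and you report that you reached the instrument's limit. Don't give that number to your big peptides, which generally need more.

Why so low? You might suspect that these little ions fall apart very easily and that we are smashing the useful pieces. You might also suspect that the machine's energy scale disagrees with our formula, and I wouldn't bet much on either over the other. For your short peptides, type in 10, and make any higher number earn its place.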